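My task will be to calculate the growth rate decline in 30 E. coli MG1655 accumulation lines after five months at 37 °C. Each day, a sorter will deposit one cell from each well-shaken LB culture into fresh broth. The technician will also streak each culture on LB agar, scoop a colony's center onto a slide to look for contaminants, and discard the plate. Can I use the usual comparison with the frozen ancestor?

Flagging these lines as biased by center picking would be a mistake, because it would confuse the purity check with the transfer. The problem I'm remembering arises when E. coli is propagated from colonies on agar. There, repeatedly taking centers produces slower-growing, more stress-tolerant lines than taking edges, despite the single-cell bottlenecks.

So I trace which cells actually found the next culture. They go from shaken broth, through the sorter, into more broth. The scooped cells end on a slide, and the plate goes in the waste. Whether colony position acts by selecting different variants or by changing the mutations that starved cells acquire, it has no route into these lines, since nothing from those colonies is ever passed on.

The usual comparison answers the question, and the technician's routine can stay as written. I'll grow the final lines alongside the revived ancestor, fit their exponential growth rates, and divide each by the ancestral rate. Then I'll report one minus the mean ratio, divided by the number of transfers, as the decline per transfer.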